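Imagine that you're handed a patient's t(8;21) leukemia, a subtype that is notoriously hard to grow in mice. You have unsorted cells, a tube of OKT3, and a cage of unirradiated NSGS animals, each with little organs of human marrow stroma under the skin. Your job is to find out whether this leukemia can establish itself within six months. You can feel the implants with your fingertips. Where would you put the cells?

Many of you are pointing at the implant. But think about who else is in the syringe. The patient's T cells are there, and a quick soak in OKT3 doesn't dependably stop them when you inject an ossicle or a bone. With something like half of these reluctant leukemias, the T cells grow, and your mice can develop graft-versus-host disease while you're still waiting for blasts.

Why? Perhaps the antibody exposure is inadequate, perhaps a feeble leukemia can't suppress them, or perhaps it's the strain. Those are hypotheses. What you can use is that the same preparation, given into a vein, stays under control and still populates the ossicles.

So write this down: one microgram per million cells, fifteen to thirty minutes, no wash, and 0.4 to one million cells intravenously. Count CD3 cells and myeloid cells separately, and look inside the implants at 24 weeks.

You'll meet labs whose results differ, including some with faster grafts from direct injection, so test both routes in a few of your own mice. When OKT3 is all you have, choose the vein.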